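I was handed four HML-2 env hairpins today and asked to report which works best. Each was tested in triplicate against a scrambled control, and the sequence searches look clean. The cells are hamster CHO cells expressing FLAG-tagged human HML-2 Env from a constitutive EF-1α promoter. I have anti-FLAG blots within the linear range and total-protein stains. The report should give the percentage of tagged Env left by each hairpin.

A rushed retroviral knockdown report can credit one family with an immune phenotype when several fell together, possibly through interferon or NF-κB feedback on their promoters. For that kind of claim, I would measure other expressed families. Here, though, I am measuring the target's own protein through a tag that no endogenous family carries. Other families cannot contribute to that band, so I need no extra panel. I will normalize FLAG to total protein, express it as a percentage of the scrambled control, and rank the hairpins with their uncertainty.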